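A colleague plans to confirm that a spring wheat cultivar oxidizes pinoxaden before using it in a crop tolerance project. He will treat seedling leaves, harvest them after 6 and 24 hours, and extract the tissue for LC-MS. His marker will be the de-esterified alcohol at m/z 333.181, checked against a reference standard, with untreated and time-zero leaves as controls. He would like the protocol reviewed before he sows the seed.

The choice of marker deserves a moment's thought, because this same ion gives false negatives in another setting. When yeast expressing a pinoxaden-oxidizing grass CYP81 is fed for a day, the medium contains the carboxylic acid and no detectable alcohol. Anyone running that assay needs to search at m/z 347.160 as well.

His samples, however, are wheat leaves. In the plant itself, the alcohol is the primary oxidation product, so its appearance answers his question directly. A 24-hour harvest is no reason to carry the expectation from yeast over to leaf tissue.

The rest of the protocol is sound. His target mass already allows for ester hydrolysis. Untreated leaves will reveal interfering plant compounds, while time-zero leaves will reveal any alcohol introduced with the dose. He should freeze the tissue promptly and match both retention time and fragments to the standard. A matching peak that rises above the controls will confirm oxidation.

The protocol is approved with the alcohol as its marker, and he can sow the seed.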